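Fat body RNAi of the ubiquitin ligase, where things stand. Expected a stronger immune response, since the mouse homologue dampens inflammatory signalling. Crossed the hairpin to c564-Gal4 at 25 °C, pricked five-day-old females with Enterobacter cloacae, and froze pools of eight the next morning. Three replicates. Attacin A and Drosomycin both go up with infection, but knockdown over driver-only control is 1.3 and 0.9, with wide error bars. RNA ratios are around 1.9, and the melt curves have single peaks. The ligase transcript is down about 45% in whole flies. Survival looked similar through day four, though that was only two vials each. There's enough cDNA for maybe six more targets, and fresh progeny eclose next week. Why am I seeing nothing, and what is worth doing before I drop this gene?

My best bet is that one overnight sample missed the effect, since losing a brake can alter baseline or shutoff instead. Incomplete knockdown comes next, although 45% in whole flies could hide strong fat body depletion. The RNA and melt curves look fine.

I'll use the remaining cDNA for Attacin D, Diptericin and Cecropin A, including uninfected samples, since Drosomycin mainly reports Toll. In strong infections, Attacin D can reveal a lost Imd brake that Diptericin misses. That varies between labs and may not hold for Enterobacter, so I'll check my readouts against a pirk mutant, which should run high.

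Next week I'll shift the new adults and controls to 29 °C for five days to strengthen Gal4, then check knockdown in dissected fat body. I'll sample at 0, 6, 24 and 48 h, using heat-killed bacteria so that growth can't mask shutoff. More survival vials can wait.

If knockdown is below about 70%, I'll try another hairpin or a mutant. If it's strong and the time course is flat for transcripts that detect pirk loss, I'll drop the gene.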